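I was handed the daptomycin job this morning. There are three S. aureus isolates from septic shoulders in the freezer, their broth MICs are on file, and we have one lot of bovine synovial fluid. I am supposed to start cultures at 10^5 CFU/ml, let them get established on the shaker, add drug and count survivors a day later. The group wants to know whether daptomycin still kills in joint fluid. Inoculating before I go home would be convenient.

Wait, though: the incubation decides what I am treating. I should expect 5–30 µm aggregates near 6 hours and visible clumps by around 9. Infected joints can hold either, and they may respond differently, so an overnight start would probably answer only for clumps.

Other labs get mixed results, so I'll first image each isolate in our fluid and plates before, at and after 6 hours. Then I'll dose one set while aggregates are still microscopic and another once I see clumps, whatever the killing turns out to be. I need both before generalising about daptomycin.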